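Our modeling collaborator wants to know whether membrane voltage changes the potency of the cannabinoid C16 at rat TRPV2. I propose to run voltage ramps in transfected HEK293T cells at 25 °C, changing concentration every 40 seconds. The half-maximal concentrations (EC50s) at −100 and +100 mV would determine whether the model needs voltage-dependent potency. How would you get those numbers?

Prime each cell with one agonist-free heat ramp to about 60 °C, then record at 42 °C. Priming strongly increases C16 currents through rat TRPV2 in HEK293T cells, but at 25 °C they continue climbing for minutes, so your model would mistake unfinished responses for steady states.

Let the current flatten at both voltages at 10, 30, 60 and 100 µM. Subtract the 42 °C baseline and fit separate Hill curves. If either is still steep at 100 µM, the solubility limit, leave the comparison unresolved. Otherwise, send your collaborator the paired apparent EC50s, specifying primed channels at 42 °C.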